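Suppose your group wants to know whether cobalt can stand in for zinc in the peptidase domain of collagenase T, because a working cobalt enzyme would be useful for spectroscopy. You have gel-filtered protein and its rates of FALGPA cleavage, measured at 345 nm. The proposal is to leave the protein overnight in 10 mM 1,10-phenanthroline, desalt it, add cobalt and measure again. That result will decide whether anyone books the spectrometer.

Before you can judge cobalt, you need a preparation that the native metals can revive. Overnight phenanthroline costs this domain about half its activity, and zinc, calcium and the pair all fail to bring it back. You could reject cobalt using protein that would have rejected zinc too. Loss caused by EDTA is reversible, provided zinc and calcium return together.

So incubate overnight at 4 °C in 10 mM EDTA, with a mock tube beside it. Desalt both into 250 mM Tricine, 400 mM NaCl, pH 8.2, and dilute to 0.1 mg/ml. Give portions of each no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both, for 30 minutes at 4 °C. Add your cobalt conditions here, with and without calcium, at several concentrations.

Assay about 10 µg/ml enzyme in matching buffers at 25 °C, across 0.03 to 3.5 mM FALGPA. Include stripped enzyme with 1 mM EDTA in the cuvette as your lowest baseline. Fit v = Vmax[S]/(Km + [S]), repeat the triplicates independently, and normalize to mock given zinc and calcium, since gel-filtered protein may be only half active.

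Now, what should you see? The stripped sample will still work. Zinc plus calcium should raise its activity roughly fourfold, while either alone does little. Activity in a cobalt tube therefore proves nothing by itself. Ask whether cobalt plus calcium beats calcium alone, and remember that some zinc may remain bound.

Laboratories have had mixed results with these chelators, and my figures cover only this domain, this peptide and overnight treatment. Confirm the zinc and calcium rescue on your own batch before you decide anything about cobalt.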